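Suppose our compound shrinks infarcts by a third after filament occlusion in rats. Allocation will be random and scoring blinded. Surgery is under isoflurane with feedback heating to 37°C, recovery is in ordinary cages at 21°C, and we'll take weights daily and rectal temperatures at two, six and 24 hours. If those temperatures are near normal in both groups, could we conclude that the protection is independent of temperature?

Biased scoring is the usual objection, and your blinding answers it.

However, your observations leave a gap immediately after active control ends. A regulator that is slow to restart allows a passing disturbance, which may be largely over before anyone looks.

In your rats, heat regulation probably lags behind waking, and the first reading comes late. The compound could deepen an unseen dip, or conceivably work only in a cooled brain. You would then credit it with protection that needs cooling.

So you couldn't conclude that. Despite surgical heating and rapid isoflurane clearance, even vehicle rats can bottom out near 34.5°C about 45 minutes into recovery at 21°C. This is likely after stroke too, though not directly measured, and fever is no dependable counterweight. Use implanted loggers at five-minute intervals for 24 hours, and keep cages half over 37°C mats for about six hours, or longer if needed. Compare individual minima and time below 36°C, and make the claim only if the benefit survives with both groups normothermic.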